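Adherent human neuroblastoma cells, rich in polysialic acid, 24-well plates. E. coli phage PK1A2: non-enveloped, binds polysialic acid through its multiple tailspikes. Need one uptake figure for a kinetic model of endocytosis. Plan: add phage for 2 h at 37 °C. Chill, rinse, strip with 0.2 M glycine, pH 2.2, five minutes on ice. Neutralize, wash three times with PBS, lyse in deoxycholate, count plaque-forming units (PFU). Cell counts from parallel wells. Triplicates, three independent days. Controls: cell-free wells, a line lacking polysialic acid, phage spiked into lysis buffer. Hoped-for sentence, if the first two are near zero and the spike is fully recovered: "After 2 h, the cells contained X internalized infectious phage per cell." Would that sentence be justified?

The sentence requires that the plaques come from phage inside the cells, so every other source of PFU must be excluded.

Phage could stick to plastic or persist through the washes, but near-zero cell-free wells would rule that out. Near-zero counts from the line lacking polysialic acid would exclude appreciable nonspecific attachment, and full spike recovery would show that deoxycholate preserves infectivity. Replication cannot inflate the count without a bacterial host. Some phage may be destroyed after entry, but the sentence claims only the infectious phage present at 2 h.

That leaves phage bound to polysialic acid on the cell surface. Neither negative control carries the receptor, so both would read near zero whether the strip worked or failed. The claim therefore rests on five minutes of cold acid either removing or inactivating almost all receptor-bound particles.

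Acid releases many protein ligands, but a phage held by several tailspikes in a dense polymer coat leaves only when all its contacts are broken together. A non-enveloped particle may also survive brief exposure to pH 2.2, and if the acid is neutralized in the well, released survivors could rebind. PBS would then be unlikely to remove them, and after lysis they would be counted as internalized.

Even a modest residue could matter. If, for illustration, 100 phage were bound for every five internalized, a strip that was 95% effective would still double the result. This risk remains open and bears directly on X.

It can be measured by binding phage to the same polysialic acid-rich cells for 2 h on ice, where endocytosis is blocked, then titrating lysates from stripped and unstripped wells. The unstripped wells establish that substantial binding occurred, and the stripped wells show how much escapes the treatment.

As planned, then, the sentence would not be justified. Add the cold-binding control, and call X internalized only if the surface residue, allowing for any difference in binding between temperatures, is small beside the 37 °C count.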